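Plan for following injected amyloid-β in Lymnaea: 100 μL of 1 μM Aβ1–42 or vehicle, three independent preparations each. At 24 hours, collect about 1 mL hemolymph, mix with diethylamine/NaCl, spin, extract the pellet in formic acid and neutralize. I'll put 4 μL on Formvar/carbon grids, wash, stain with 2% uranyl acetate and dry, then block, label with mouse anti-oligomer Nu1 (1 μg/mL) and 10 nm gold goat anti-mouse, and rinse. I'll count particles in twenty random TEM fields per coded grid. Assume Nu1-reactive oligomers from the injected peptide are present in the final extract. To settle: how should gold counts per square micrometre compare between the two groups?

Let's start with what this extraction was built for. Diethylamine followed by formic acid comes from work on mammalian brain, where soluble Aβ enters the first supernatant and deposited amyloid stays in a substantial pellet. Snail hemolymph has no comparable deposits, so we could discard soluble oligomers and dissociate others in the acid. However, we're given that Nu1-reactive oligomers reach the final extract. Those losses limit what we can say about the original amount and assembly state, but they leave us something to label.

Next, grid immunolabelling works best with fairly clean protein, because the target has to find space on the film. Hemolymph is rich in hemocyanin, which could compete for that space or bind antibody nonspecifically. Much of it should leave with the supernatant, depending on the spin, and the remainder is common to both groups. To erase the difference, it would have to exclude nearly all the Aβ or attract heavy labelling despite blocking. Some loss of sensitivity is more likely.

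We also stain and dry before labelling, which is the reverse of the usual order. Could acidic uranyl acetate spoil a conformational epitope? It might reduce binding, but it generally preserves protein assemblies well, and much of the stain washes away during blocking and incubation. We would probably lose more contrast than antigen. A water rinse before any phosphate buffer will limit precipitates, which are usually distinguishable from uniform 10 nm gold anyway.

We should therefore expect clearly more gold particles per square micrometre in the Aβ-injected preparations, with a low background in the vehicle group. The fold difference cannot be predicted from the dose, and we should read it as a relative measure of Nu1-reactive material recovered at 24 hours.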